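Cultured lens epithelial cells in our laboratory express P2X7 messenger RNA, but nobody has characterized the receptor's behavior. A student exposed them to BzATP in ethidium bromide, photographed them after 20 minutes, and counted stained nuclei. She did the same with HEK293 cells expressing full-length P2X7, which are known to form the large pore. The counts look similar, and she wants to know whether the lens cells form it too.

Consider how a nucleus comes to be counted. Early in uptake, its signal above background is roughly F = kPCt, where k reflects dye brightness and detection, P is permeability, C is dye concentration, and t is time. It crosses a threshold H at t = H/(kPC). Every cell that crosses before the photograph scores the same, whether it took one minute or nineteen. The count therefore discards differences that onset time preserves.

P also depends on the dye. The canonical pore passes cations up to roughly 900 Da, but ethidium bromide is only 394 Da as the salt, and a more restricted route can admit it. Separating these possibilities takes a larger dye, such as TO-PRO-3 at 671 Da as the salt. The procedure follows.

1. Give each dye parallel wells of both cell types, with vehicle, BzATP, and BzATP plus a selective antagonist.
2. Verify a calcium response that requires extracellular calcium and is reduced by the antagonist.
3. Image every few seconds for at least 20 minutes at 37°C with controlled pH. Use excitation/emission settings near 543/605 nm for ethidium and 633/661 nm for TO-PRO-3.
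4. Set H for each dye at the vehicle mean plus three standard deviations. Omit shedding cells, then compare percent positive and onset between cell types.
5. Note blebbing, and measure caspase-3 activation and viability at about 20 hours.

Antagonist-sensitive entry of both dyes supports the pore. If the lens cells admit only ethidium while the control admits both, report ethidium permeability without detectable large-pore formation under these conditions, and try longer or stronger stimulation. A control that excludes TO-PRO-3 calls for troubleshooting.

If the dyes disagree, repeat in differentiated cultures and seek truncated receptors by splice-junction PCR and an antibody that does not need the C-terminus. That link is only correlational, and evidence for the dye mismatch is narrow. The dyes also differ in charge, so they give no exact size cutoff.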